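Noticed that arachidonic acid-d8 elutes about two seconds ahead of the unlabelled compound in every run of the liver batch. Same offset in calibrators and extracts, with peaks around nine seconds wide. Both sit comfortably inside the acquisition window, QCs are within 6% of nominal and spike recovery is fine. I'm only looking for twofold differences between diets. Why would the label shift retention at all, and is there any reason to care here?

This is a normal deuterium isotope effect, and there's no reason to worry here. Bonds to deuterium are effectively slightly shorter and less polarisable than bonds to hydrogen, so the labelled compound interacts a little less strongly with a reversed-phase column. Eight deuteriums can easily produce a two-second lead.

The shift matters when analyte and standard experience different ion suppression. Your peaks overlap substantially, and the QCs and spike recovery suggest that any bias is far too small to affect a twofold comparison. Make sure each peak is integrated over its own full width, and carry on with the batch.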